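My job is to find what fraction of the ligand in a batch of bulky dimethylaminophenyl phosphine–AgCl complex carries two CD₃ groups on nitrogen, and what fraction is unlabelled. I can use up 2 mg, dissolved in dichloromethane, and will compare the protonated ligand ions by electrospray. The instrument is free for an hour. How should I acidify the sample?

Washing out the label isn't a concern, because deuterium on these methyl carbons doesn't exchange on brief acid treatment. What makes me pause is adding acid to a loosely held metal that has an insoluble salt available. Precipitation can drag such a complex apart. With this one, triflic acid yields AgCl and phosphonium salt even in the cold. Anyone wanting the intact ammonium complex needs cold HCl, whose chloride probably keeps silver bound as soluble P–AgCl₂⁻.

But I only want an isotope ratio. The ligand ion has the same mass whether its proton sits on nitrogen or phosphorus, and remote methyl labels won't appreciably affect which molecules shed silver. The complex may well fall apart without changing my answer.

So I'll use an ordinary strong acid, one equivalent of triflic at room temperature. Then I'll dilute into acetonitrile, filter as for any electrospray sample, and compare the two ligand peaks six mass units apart.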